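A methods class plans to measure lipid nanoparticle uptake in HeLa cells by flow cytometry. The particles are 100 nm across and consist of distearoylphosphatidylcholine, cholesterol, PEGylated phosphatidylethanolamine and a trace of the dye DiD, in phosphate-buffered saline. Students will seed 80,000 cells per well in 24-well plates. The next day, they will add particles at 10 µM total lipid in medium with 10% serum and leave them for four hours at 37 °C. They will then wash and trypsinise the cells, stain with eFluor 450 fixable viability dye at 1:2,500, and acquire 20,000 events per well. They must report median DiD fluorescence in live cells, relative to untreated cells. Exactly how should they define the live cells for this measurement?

We want cells whose membranes were intact at staining, which normally means single cells with low eFluor 450 fluorescence. Before settling on that, we should ask whether the particles could make a live cell look dead.

The dye reacts with amines, so phosphatidylethanolamine stuck to the cell surface might attract it. Here, though, the headgroup amine is taken up by the linkage to PEG, assuming the usual methoxy-capped lipid, and neither phosphatidylcholine nor cholesterol has a reactive amine. We also wash and trypsinise before staining, which removes free particles and much of the surface protein.

Could bright DiD push cells across the viability boundary? DiD is excited by the red laser and emits in the far red, whereas eFluor 450 is read in the blue from the violet laser, so spillover should be negligible. Substantial membrane damage is also unlikely from these bland lipids at 10 µM for four hours in serum.

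We might be tempted to rely on scatter alone, but dead cells can overlap with live ones and take up lipid dye nonspecifically. Conversely, demanding that cells match an unstained sample would be too strict, because live cells have surface amines and stain dimly. Early apoptotic cells can pass as live, but a small minority will barely move a median.

So we should use the standard definition. We exclude debris on forward versus side scatter, select singlets on forward scatter height versus area, and call the eFluor 450-low population live. We place the boundary in the valley between the dim and bright populations, using a mixture of live and heat-killed HeLa cells stained at the same 1:2,500 dilution. We then apply identical gates to every well, with no gate on DiD, and divide each treated well's median DiD fluorescence by that of the untreated live cells.

I am confident in this, and expect most single cells to be live in both groups.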